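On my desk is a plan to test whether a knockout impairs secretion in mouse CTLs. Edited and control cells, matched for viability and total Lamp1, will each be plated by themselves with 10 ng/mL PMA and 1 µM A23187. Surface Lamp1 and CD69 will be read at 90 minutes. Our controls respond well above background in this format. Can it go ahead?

The obvious worry is that sick cells will secrete badly, but viability is matched.

More interesting is that I'm inferring a broken step from a missing response, which misleads whenever the response has another prerequisite. With targets present, the drugs bypass TCR signalling but can leave much of degranulation dependent on integrin contact, so an adhesion mutant resembles a secretion mutant. Reports on that are mixed, and I'd check it in any coculture experiment.

But these wells contain no targets. There is no target-dependent increment to lose, and the controls give enough signal for a fall to be visible. Those are the conditions in which the drug test is informative. I'll run it as written and compare Lamp1 above background. If it's reduced while CD69 is normal, I'll report that this suggests a secretory defect.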